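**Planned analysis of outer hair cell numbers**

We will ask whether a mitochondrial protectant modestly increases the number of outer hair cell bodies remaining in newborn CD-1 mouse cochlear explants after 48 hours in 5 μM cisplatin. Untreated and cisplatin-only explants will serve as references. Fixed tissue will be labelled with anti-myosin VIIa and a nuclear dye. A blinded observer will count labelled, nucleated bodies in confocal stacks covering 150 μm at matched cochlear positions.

Each count will arise from a labelled body and its nucleus, seen within the depth of the tissue. Surface counts work differently: in these explants, this cisplatin treatment leaves somewhat under a tenth of outer hair cells with a hair bundle but no detectable body, so counting bundles overstates intact cells. Our observer scores the bodies themselves, and a bundle on its own cannot enter the total. No adjustment or additional stain is needed. We will compare bodies per 150 μm between groups as planned, with each explant contributing one value.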